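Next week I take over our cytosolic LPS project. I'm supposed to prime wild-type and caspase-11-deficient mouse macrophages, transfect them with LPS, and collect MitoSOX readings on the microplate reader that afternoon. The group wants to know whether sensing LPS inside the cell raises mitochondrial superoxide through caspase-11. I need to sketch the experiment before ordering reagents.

Normally I would just compare fluorescence per well, but that ignores how many cells have ruptured. Caspase-11 drives pyroptosis after LPS transfection. In some infected macrophage cultures, genotypes that lyse differently read alike and then separate when lysis is suppressed, which gives me reason to check mine.

I'll start by measuring lactate dehydrogenase (LDH), cell counts and MitoSOX in mock-transfected and LPS-transfected wells of each genotype. Percent LDH release will be 100 × (sample − mock)/(fully lysed − mock).

Glycine is the first remedy to try, although this use of it hasn't been established for transfection. Half the wells will get 5 mM, from an hour beforehand until the end.

If hardly anything lyses, I can leave it out. If release still differs despite glycine, I'll try reading sooner or transfecting less LPS. If counts remain uneven, or glycine moves the mock fluorescence, I'll confirm by imaging individual cells. If release and counts even out and the mock signal holds steady, I'll keep glycine and bring the group both the protected and unprotected results.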